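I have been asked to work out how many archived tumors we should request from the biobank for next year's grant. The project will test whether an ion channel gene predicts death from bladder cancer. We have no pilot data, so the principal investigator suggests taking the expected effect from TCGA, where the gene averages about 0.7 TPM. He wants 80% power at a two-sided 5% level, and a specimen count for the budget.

The deaths required are approximately (1.96 + 0.84)²/(ln HR)², with HR per standard deviation. Halving the log hazard ratio quadruples our request, so everything hangs on that input. For a transcript this faint, it may depend heavily on the pipeline, because standard quantifications can correlate at only around 0.4.

Before budgeting, I'll fix GDC STAR as primary and also pull legacy RSEM, both already logged on Xena. Using only primary tumors common to both, I'll get Spearman and Pearson correlations and agreement about the median. Then I'll z-score each and run two Cox models that differ only in the expression source.

Each estimate goes through the formula. I'll divide by the expected fraction who die, and by 1 − R² for expression regressed on the covariates, to get specimens.

The grant will show the agreement, both hazard ratios with intervals, and both counts. If they diverge, I'll keep the primary estimate, flag it as processing-sensitive, and suggest powering for the smallest effect worth detecting. I can't pick the cheaper count, because nothing here tells me which source is more accurate.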